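If you mapped protein binding on yeast DNA, you'd assume your control stayed put. You attach a cutting enzyme to the protein, then divide its signal by that of the enzyme alone. But a mutation can increase the lone enzyme's cutting, and you announce lost binding that was never lost. Controls have biology of their own.

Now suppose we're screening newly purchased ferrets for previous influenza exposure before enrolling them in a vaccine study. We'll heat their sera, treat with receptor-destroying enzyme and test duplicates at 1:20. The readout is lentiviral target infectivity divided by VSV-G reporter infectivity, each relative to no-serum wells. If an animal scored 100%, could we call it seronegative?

Again the sample touches both halves of a fraction, so a response in the bottom can disguise what happens on top. Serum replaces the mutation, and VSV-G the lone enzyme. This time, imagine the control falling. Halve both signals and you get 100%, enrolling an animal that may already have antibodies.

And ferret sera can neutralize VSV-G, even after those treatments. We don't know why, and mouse sera don't, so validate your control for each species. For ferrets, begin with the RdPro envelope, checking that several known positive and negative sera leave it near 100% across dilutions. Meanwhile, compare the target directly with no-serum wells, and investigate any inhibition before enrolling that animal.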